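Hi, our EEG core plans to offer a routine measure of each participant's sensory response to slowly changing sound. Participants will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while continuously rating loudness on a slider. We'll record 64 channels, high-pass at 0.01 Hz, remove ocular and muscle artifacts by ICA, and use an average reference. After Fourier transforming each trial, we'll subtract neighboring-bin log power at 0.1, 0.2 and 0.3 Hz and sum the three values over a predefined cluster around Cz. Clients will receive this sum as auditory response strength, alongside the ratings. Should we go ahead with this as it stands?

For the sum to measure auditory response strength, the analysis must recover activity at the modulation frequency and its harmonics, and that activity must arise from hearing the sound.

The first requirement is reasonably met. A 30-second trial gives bins 0.033 Hz apart, placing all three targets exactly on bins, and the 0.01 Hz high-pass preserves them. Neighbor subtraction is imperfect on a steep background, but for power falling as the inverse square of frequency, using the two adjacent bins biases the 0.1 Hz value by only about half a decibel. Insert earphones make electrical pickup from the transducers unlikely.

The second requirement is much weaker. A participant tracking loudness moves the slider back and forth at 0.1 Hz. Hand speed peaks twice per cycle, at 0.2 Hz, and uneven movements add further harmonics. Movement preparation, execution and somatosensory feedback all generate slow potentials over central scalp, including Cz, which can rival or exceed the auditory response. Two people with identical sensory responses could therefore receive very different scores because one makes large, regular sweeps and the other makes small, occasional adjustments.

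Nothing in the pipeline separates these contributions. Removing ocular and muscle components by ICA leaves cortical motor activity in place. Neighbor subtraction removes broadband background but retains anything concentrated at the stimulus frequencies, and more trials only estimate the mixture more precisely. Regressing out the slider trace would also remove auditory signal, since the trace closely follows the sound envelope.

The measure should not be offered as it stands, because there is a serious risk of reporting motor and tracking activity as sensory strength. The EEG score should instead come from listening trials with the hands still and no rating task, with loudness ratings collected in separate trials afterward.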